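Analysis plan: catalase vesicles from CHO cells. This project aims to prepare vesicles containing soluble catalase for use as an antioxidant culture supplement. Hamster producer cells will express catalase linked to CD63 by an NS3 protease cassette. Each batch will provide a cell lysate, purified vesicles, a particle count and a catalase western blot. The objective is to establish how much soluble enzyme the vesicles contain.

Primary material. We will analyze vesicles produced without asunaprevir, harvested at 48 hours and purified at 4°C. Inhibiting production and then washing and warming is expected to leave the enzyme anchored, because cleavage stalls in isolated vesicles. Uninhibited cleavage appears slow enough to allow sorting before release.

Controls. A small culture in 3 µM asunaprevir will identify intact fusion. Unanchored catalase will show passive loading, and untransfected cells will show endogenous catalase.

Outcomes. After background subtraction, we will report free catalase signal per particle and the cleaved fraction, free/(free + fusion). Both are needed, since premature cutting could raise the fraction while lowering loading. Free enzyme will count as enclosed only if it resists proteinase K without detergent and is digested with it.

Limits and decisions. Existing support concerns Cre in 293 cells and supplies no pass threshold. We will therefore blot one aliquot after 0, 24 and 72 hours at 37°C to check that cleavage is fixed. If free enzyme is scarce, we will revise production or try a C-terminally cleaving DnaB mini-intein.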